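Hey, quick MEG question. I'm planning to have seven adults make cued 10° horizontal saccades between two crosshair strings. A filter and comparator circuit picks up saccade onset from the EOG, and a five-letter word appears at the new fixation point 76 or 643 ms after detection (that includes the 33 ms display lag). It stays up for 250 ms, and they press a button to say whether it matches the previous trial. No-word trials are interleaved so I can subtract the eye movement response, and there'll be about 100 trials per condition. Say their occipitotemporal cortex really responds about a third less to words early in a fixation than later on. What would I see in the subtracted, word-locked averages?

My first thought is whether the eyes have landed when the early word appears, since retinal smear could reduce the response by itself. A 10° saccade takes roughly 40 to 60 ms. Your word arrives 76 ms after detection, and detection already lags true onset because of the filter and threshold. So the word should appear a few tens of milliseconds into fixation. An occasional slow saccade would overlap only a sliver of the 250 ms exposure, and you can find those trials in the EOG.

Then I wonder about the subtraction. The early word response overlaps a large eye-rotation field and the visual response to landing, whereas the late one sits on a quieter background. But interleaved no-word trials contain the same saccades onto the same crosshairs. If you match direction and align them to when the word would have appeared, those shared components cancel, including their contribution to the baseline. Any change the saccade makes to word processing remains, and that is the effect you want. Subtracting an equally sized average raises noise by about 1.4 times, leaving the equivalent of roughly 50 trials, which is normally enough for a clear occipitotemporal word response.

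I'd expect recognisable word-evoked waveforms at both delays, with an occipital response near 100 ms and an occipitotemporal peak at roughly 150 to 200 ms. The occipitotemporal response in the 76 ms condition should be about two thirds of that in the 643 ms condition, with a similar field pattern and little remaining eye artefact. Individual ratios will scatter, but the reduction should be visible in the group average and in most of your seven participants.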